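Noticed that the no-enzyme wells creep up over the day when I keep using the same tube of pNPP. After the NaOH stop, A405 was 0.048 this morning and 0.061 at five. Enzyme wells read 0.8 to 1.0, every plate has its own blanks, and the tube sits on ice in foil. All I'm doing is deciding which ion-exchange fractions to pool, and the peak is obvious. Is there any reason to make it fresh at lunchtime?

No, keep using the same tube. A rise of 0.013 is under 2% of your enzyme signal, and each plate's own blanks subtract it anyway. It's just slow spontaneous hydrolysis of pNPP, which uses up a negligible fraction of the substrate and won't change which fractions you pool.

Ice and foil are all it needs for a working day. I'd only replace it if it turned obviously yellow or the blank jumped to something like 0.15 to 0.2, which would suggest that enzyme had got in on a tip. Pouring out what you need for each plate protects against that, so go ahead and pool your peak.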